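## When more sugar gives a lower OD

When you grade bacteria by final optical density (OD) on a sole oligosaccharide, a single high concentration can make a good grower look mediocre. In *Bifidobacterium infantis* ATCC 15697 on 2′-fucosyllactose (2′FL), final OD600 peaks at 0.4–0.8% (w/v) and falls as concentration rises further. Testing only at 2% understates the attainable OD by nearly half. Too little sugar also understates it, with 0.2% giving a lower OD than 2%.

## Is acid behind the low plateau?

The cause of the decline is unknown. Simple acid or end-product buildup is probably not the explanation, since cultures on 2% 2′FL hold no more of the main fermentation products than cultures at the peak. Product levels are only an indirect guide to acidity, so check pH before blaming or dismissing acidification.

## Finding the peak concentration

For a quick check, grow your strain on 0.6% and 2% substrate on one plate, at equal medium strength, for 72 hours. Resuspend, then read OD and pH.

If OD at 2% is equal or higher, the check shows no sign of this problem, though it can miss a peak between the two concentrations. If OD is clearly lower, 2% understates what the strain can reach. When the low-OD wells are no more acidic, acidification alone is unlikely to be responsible. When they are more acidic, repeat with more buffer.

Whatever causes the drop, test 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, and read yield near the peak. For ATCC 15697, expect moving from 2% to 0.6% 2′FL to nearly double final OD. Report each OD with its concentration.

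## Beyond this strain and sugar

The pattern holds in anaerobic microplates with BASF 2′FL, in modified MRS lacking acetate and Tween 80. Don't assume that the decline, its size or the optimum carries over to other strains, sugars, suppliers, media or larger cultures. Clumping and cell size can also affect OD, so check cell counts or dry mass before treating the gap as a difference in biomass.

## When 2% is enough

A positive growth call at 2% stands, and ATCC 15697 still grows clearly there. Testing at 2% is also right when you want to know how strains perform in a medium fixed at that level. But before you call a strain a weak or moderate grower, run a concentration series extending well below 2% and grade it near its own peak.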